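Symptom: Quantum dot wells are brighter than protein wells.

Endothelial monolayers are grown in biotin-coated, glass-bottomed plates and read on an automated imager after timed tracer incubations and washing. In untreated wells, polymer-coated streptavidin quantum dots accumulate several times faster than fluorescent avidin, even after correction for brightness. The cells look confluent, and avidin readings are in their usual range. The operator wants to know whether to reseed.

Likely cause: The two probes are taking different paths. Avidin moves between cells, but these dots seem to pass through them, escaping the junctional sieve. A larger probe need only be slower when both use the same path, so a dot value around four times the avidin value is compatible with sound junctions.

What to do: Keep the plate and superimpose the tracer images on cell borders and nuclei. A haze over cell bodies with dark nuclei suggests transcellular passage. Lines and corner spots indicate junctional passage. Resting protein deposits are faint, so add 10 nM platelet-activating factor to a spare avidin well to reveal leak sites.

Next, run dots on cells grown without biotin. Similar signal there points to retention in the cytoplasm, whereas signal that requires biotin supports capture underneath. Until this is settled, describe the dot permeability as apparent.

When to reseed: Do so if protein leakage rises or gaps appear. To test junctional size selectivity, compare avidin with phycoerythrin-NeutrAvidin. The dot behavior is not established across cell types or coatings, so repeat these checks whenever either changes.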